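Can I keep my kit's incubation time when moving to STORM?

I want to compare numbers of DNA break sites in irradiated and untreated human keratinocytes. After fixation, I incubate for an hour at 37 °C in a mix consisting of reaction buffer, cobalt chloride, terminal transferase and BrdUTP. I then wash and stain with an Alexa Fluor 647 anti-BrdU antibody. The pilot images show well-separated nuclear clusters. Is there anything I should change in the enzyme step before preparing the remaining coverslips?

Your only nucleotide is BrdUTP, a small analogue that terminal transferase accepts readily, and the fluorophore arrives afterwards on an antibody. You can keep the one-hour reaction.

The time to worry is when someone counts breaks using a bulky dye-dUTP mixed with excess natural dNTPs. The enzyme apparently favours the natural substrates, so some ends acquire tails with nothing fluorescent in them. That case calls for 50 µM dye nucleotide against 10 µM dNTPs and roughly 12 hours at 37 °C. Your tube contains neither a bulky substrate nor natural competitors, so that reasoning gives you no cause to incubate overnight.

Go ahead and process the irradiated and untreated coverslips together, including one without enzyme. Use identical imaging and clustering settings, subtract the background, and compare counts per nucleus across independent cultures. As with any such stain, other free 3′ ends can contribute, so check that irradiation increases overlap with Ku or MRE11 after correcting for chance. Describe the outcome as relative break signal, since you have not measured absolute detection efficiency.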